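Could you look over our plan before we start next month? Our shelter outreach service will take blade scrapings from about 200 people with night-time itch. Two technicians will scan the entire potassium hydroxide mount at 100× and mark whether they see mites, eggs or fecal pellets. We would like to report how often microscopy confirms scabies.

Expand your form to five categories first. Blades slice mites and larvae leave broken shells, and even thorough readers may ignore both. That could cost up to a third of your positives, although the size is uncertain.

Add "mite fragments" for isolated mouthparts, legs or body sections. Add "eggshell fragments" for V-shaped shells, boat-shaped halves, slivers or scraps. Train both technicians with example images, and have them photograph and cross-check slivers and scraps. Report the share of slides with any accepted finding beside the share with your original three. The gap shows what fragments contributed.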